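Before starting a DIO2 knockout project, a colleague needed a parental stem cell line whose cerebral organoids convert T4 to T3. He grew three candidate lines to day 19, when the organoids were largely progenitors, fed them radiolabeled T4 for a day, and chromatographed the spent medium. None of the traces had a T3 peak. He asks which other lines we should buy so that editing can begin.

A peak appears in medium only after T3 is made, escapes deiodinase-3 and leaves the cells. Young organoids can make T3 without releasing detectable amounts, perhaps through retention, which is still conjecture. These traces therefore disqualify no line.

Before buying anything, sonicate age-matched organoids from all three. Incubate each sonicate at 37°C with ¹²⁵I-T4, dithiothreitol and, as a starting point, 10 nM unlabeled T3 to compete for deiodinase-3. Chromatograph a methanol extract of the entire mixture. Choose the parent by blank-corrected T3 formation per milligram of protein per hour, at one T4 concentration.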